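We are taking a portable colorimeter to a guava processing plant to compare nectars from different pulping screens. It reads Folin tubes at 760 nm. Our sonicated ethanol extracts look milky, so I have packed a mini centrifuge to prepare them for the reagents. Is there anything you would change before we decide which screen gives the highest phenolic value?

Move the clarification to the end. Spinning first can discard reactive material with the pulp, and unequal losses could reorder your screens. Shake each extract, complete the Folin reaction on a milky aliquot, then filter through 0.22 μm nylon and read at once. Give standards and blanks the same timing and filtration, and check that the membrane does not retain colour. Early clearing might cost a fifth to a third of the signal, but that estimate rests on little evidence, so try both orders on nectar from each screen.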